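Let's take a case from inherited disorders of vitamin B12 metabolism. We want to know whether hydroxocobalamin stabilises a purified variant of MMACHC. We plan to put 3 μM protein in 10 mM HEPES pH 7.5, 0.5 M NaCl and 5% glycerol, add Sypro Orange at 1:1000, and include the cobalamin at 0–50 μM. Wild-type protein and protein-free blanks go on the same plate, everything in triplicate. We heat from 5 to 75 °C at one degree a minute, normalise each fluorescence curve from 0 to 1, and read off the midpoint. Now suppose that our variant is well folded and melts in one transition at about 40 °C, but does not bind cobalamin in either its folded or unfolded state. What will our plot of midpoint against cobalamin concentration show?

The dye brightens as it binds hydrophobic surfaces exposed by unfolding, and a ligand moves the midpoint by binding one state of the protein more tightly than the other. Here it binds neither, so the unfolding equilibrium is unchanged.

Hydroxocobalamin is red, however, and absorbs where Sypro Orange is excited and emits, so we should ask whether dimming could mimic a shift. At 50 μM its visible absorbance is roughly 0.4 per centimetre at most. Across a few millimetres of sample, that will noticeably reduce the signal but leave plenty to measure. To move the midpoint, the fraction of light lost would have to change sharply across the transition. With no binding, the free cobalamin concentration stays constant and its absorbance varies little over those few degrees. Each curve is therefore multiplied by a nearly constant factor, which our normalisation removes.

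The raw curves will shrink as we add cobalamin, but the normalised curves will overlap. Our plot will be a flat line at about 40 °C from 0 to 50 μM, within replicate scatter.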